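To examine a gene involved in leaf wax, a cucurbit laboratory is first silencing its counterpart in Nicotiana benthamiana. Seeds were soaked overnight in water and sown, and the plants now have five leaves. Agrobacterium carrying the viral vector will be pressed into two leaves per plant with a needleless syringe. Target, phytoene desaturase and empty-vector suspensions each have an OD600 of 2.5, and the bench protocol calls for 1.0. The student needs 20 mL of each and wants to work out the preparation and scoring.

The share of plants that become silenced depends on bacterial density together with how the tissue is exposed. When germinated seeds sit in Agrobacterium for many hours, that share often peaks at a low density, around OD600 0.4, and can be much smaller at 1.0. Here the overnight soak contained only water. The bacteria arrive by syringe in established leaves, so the reason for lowering the density does not apply, and the customary 1.0 stands.

The preparation and scoring follow from there.

1. Dilution conserves cells, and OD600 is proportional to cell concentration when read within the instrument's linear range. Stock volume times stock density therefore equals final volume times final density.

2. Solving for stock volume gives 20 × 1.0 / 2.5 = 8 mL. Add 12 mL of infiltration buffer to that amount of each suspension.

3. Differences between groups can be assigned to the insert only if handling is alike. Infiltrate two comparable leaves on every plant, and grow all three groups together.

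4. The vector spreads from the infiltrated patches into developing tissue, whereas syringe damage stays local. Examine new upper leaves after about two to three weeks.

5. Each phytoene desaturase plant either bleaches or does not. Divide the number bleached by the number infiltrated to estimate how often silencing takes hold, and record any losses.

6. Inoculation can itself alter leaf colour. Check that empty-vector plants lack the same whitening before attributing it to silencing.

7. A frequency in control plants says nothing about how far the wax transcript has fallen. Measure that transcript by RT-qPCR in upper leaves of the target group, normalise to stable reference genes, and compare it with equivalent empty-vector leaves.

The student can go ahead with the bench protocol as written.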